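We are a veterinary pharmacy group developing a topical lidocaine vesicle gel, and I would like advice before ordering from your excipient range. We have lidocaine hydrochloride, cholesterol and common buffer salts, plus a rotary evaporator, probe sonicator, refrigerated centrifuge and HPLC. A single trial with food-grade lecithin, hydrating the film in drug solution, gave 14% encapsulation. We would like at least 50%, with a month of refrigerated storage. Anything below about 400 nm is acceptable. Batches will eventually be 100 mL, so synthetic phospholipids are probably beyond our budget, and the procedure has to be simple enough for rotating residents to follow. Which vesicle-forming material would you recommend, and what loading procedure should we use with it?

I would use Span 60 (sorbitan monostearate) with your cholesterol, and load the resulting niosomes with an ammonium sulfate gradient. Span 60 is cheap and resists oxidation, but the loading method matters more. Passive hydration captures only a small fraction of the solution, whereas a gradient draws lidocaine inside and traps it in its charged form.

For a 10 mL trial, dissolve 97 mg Span 60, 97 mg cholesterol and 33 mg Tween 60 (to limit clumping) in chloroform, then evaporate to a thoroughly dry film. Hydrate in 250 mM ammonium sulfate at 60 °C for 45 minutes. Sonicate warm in short pulses, aiming for 200 to 300 nm, since smaller vesicles hold less. Borrow a particle sizer once to fix the timing, and spin briefly to remove probe debris.

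Cool, then dialyse against three 1 L changes of saline, one overnight. Add 20 mg lidocaine hydrochloride and phosphate buffer to 20 mM, adjust to pH 7.4 to 7.8, and leave at room temperature, since heat can drain the gradient from Span 60 vesicles. The best conditions for this blend are uncertain, so on the first batch sample at 15, 30 and 60 minutes and try one portion at 40 °C. Separate each aliquot by centrifugal ultrafiltration, and compare free drug with the methanol-dissolved total by HPLC. If you are below 50%, check the outside pH, extend the dialysis, then halve the drug.

Lidocaine leaks readily, so assay weekly for a month, including in the finished gel. Use isotonic hydroxyethylcellulose near pH 7.4, because salts thin carbomer. If retention is poor, switch to hydrogenated soy phosphatidylcholine and cholesterol at 55:45 molar, processed and loaded at 60 to 65 °C. It generally holds gradients better and costs less than synthetic lipids.

Settle your final strength before ordering. This recipe gives roughly 0.2% lidocaine, and 50% encapsulation in a 2% gel would need a much more concentrated dispersion.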